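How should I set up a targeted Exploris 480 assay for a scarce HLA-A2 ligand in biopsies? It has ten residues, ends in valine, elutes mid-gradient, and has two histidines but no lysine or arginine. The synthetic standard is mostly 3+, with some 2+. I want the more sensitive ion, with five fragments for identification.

You're choosing between two forms that may want different conditions, and any common test handicaps the one it suits less. Lung cells derived from stem cells are underrated in this way when cultured with the feeder cells that their natural counterparts depend on.

At the default collision energy, NCE 30, your 3+ ion is the likely loser, probably because its surplus proton makes it fragile. You might discard your better precursor.

A charge above the Arg, Lys and His count can put the optimum in the mid-teens, while the 2+ ion may peak roughly ten higher, though the gap varies. Don't aim higher for the sake of five fragments, which can already be strong there. Infuse the standard, sweep both ions from 4 to 42 in twos, and compare their best fifth-ranked fragments. Then confirm the dominant charge by LC-MS.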